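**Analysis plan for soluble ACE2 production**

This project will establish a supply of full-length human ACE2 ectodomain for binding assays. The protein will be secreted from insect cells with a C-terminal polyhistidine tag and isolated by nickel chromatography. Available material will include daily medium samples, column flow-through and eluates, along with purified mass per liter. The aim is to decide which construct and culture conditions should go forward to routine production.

Eluted mass will not be treated as a measure of expression. Because ACE2 is a zinc carboxypeptidase, it can strip its own tag before harvest, making a normally secreting culture look unproductive.

The primary candidate will therefore be T371W, grown without EDTA. This substitution obstructs the substrate pocket and protects the tag, and our assays do not require catalysis. We will budget for about 10 mg/L. Wild type with 1 mM EDTA added at infection will be reserved for enzymology, since it offers only 1 mg/L or less.

Each medium sample will be blotted for ACE2 and for His, then classified as follows:

- Two strong signals will qualify the condition for scale-up.
- Strong ACE2 with weak His will be scored as tag loss.
- Two weak signals will be scored as probable poor expression.

We will harvest when tagged protein is most abundant, verify a 160–175 kDa dimer and measure residual activity against wild type. The planning yields are specific to one Sf9 design at 96 hours and will be replaced by our own measurements.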